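To map where a gene is active in a root, botanists make its promoter drive a red fluorescent protein addressed to an internal membrane network. That should keep the protein at home. Yet some stays free and slips into neighbouring cells, which glow although they may never have made it.

Immunologists measure secretion by putting single cells in tiny cups that capture antibody. During loading, stray antibody crosses the shared liquid and lands in the cups of non-secretors. Their answer is a soluble blocker, added beforehand to intercept it.

In both, something escapes and is detected where it comes to rest. Now consider a larger subject.

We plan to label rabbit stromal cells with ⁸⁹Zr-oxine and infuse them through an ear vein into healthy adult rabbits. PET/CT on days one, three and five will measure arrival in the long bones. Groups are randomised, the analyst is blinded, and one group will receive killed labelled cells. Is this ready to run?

Notice that we infer a cell's address from something it was given days earlier. Any label that can move independently will make its carrier seem more widespread.

Our dying cells correspond to the bright root cells, blood to the shared liquid, and bone to the wrong cups. That zirconium favours bone is a fact we simply have to know. In mice it does so strongly, and we should suspect false homing in rabbits too. The killed cells may demonstrate the problem, but they cannot clean anyone else's scan.

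So add an interceptor first. In mice, deferoxamine largely clears released zirconium, apparently without emptying live cells; for ⁶⁸Ga, deferiprone does better. The mouse schedule is 50 mg/kg intramuscularly, 30 minutes before the cells and then three times daily. Unlike the immunologists' blocker, which is washed out before measurement, ours must continue to the last scan, because leakage continues. Pilot a tolerable rabbit dose against unchelated animals. If the suspicion is right, late bone signal should fall.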